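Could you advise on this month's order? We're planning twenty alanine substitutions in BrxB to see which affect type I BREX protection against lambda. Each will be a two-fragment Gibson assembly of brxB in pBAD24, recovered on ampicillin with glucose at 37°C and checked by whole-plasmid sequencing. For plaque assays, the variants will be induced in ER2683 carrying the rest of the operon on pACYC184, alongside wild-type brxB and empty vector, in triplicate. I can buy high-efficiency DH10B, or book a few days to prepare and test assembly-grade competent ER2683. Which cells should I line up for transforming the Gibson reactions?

The choice turns on whether passing through DH10B could lose a variant or change how it later behaves in ER2683. A cloning host also sets the plasmid's methylation pattern, and DH10B leaves EcoKI sites unmodified. That would hurt on transfer into a restricting K-12 strain, but ER2683 lacks EcoKI restriction. The plasmids will also lack BREX methylation, yet the recipient's operon is missing brxB, and the incoming copy stays largely silent until induced. I would expect no meaningful barrier to supercoiled miniprep DNA.

Next is whether BrxB needs its partners present to be tolerated during cloning. If it were harmful alone, DH10B could favour broken inserts. BrxB is a small accessory protein with no apparent destructive activity of its own, however, and glucose keeps the pBAD promoter well repressed. Whole-plasmid sequencing would reveal any escape mutations. Recovering the variants away from the other Brx proteins is, if anything, gentler, since a substitution that misregulates the complex has nothing to act on.

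The sugars have other effects worth considering. Glucose lowers expression of LamB, lambda's receptor, and strains differ in how they handle arabinose. But your glucose plates are only for recovering clones, and none of that physiology travels with purified DNA. Every plaque assay will use induced ER2683, with wild-type brxB and empty vector under the same conditions, whichever strain first received the assembly.

That leaves the time saved by transforming directly. You would skip one transformation, but spend several days preparing and testing cells, and you would still need minipreps for sequencing. If those cells already carried the pACYC184 construct, the preps would contain both plasmids. DH10B gives you clean stocks, and moving intact plasmids onward needs only ordinary calcium chloride competent cells.

Buy the high-efficiency DH10B for the Gibson reactions, then move the verified plasmids into your ER2683 assay strain. I am quite sure that making assembly-grade ER2683 would not repay the days it costs.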